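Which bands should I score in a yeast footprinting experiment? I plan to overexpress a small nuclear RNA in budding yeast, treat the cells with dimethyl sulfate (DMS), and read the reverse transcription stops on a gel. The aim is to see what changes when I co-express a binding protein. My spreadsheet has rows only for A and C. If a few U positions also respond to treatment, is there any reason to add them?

Add them, because an A/C filter could hide modified bases. In human telomerase RNA overexpressed in HEK293 cells, reproducible U stops often fall on pseudouridines, likely because that base is more reactive toward DMS. Results differ between labs, and yeast is a different system, so take this as a reason to test your RNA.

First, list the U and G stops that exceed the untreated lane in at least three experiments, and look up the uridines among known modification sites. Follow these bands in your protein comparison, since a partner can weaken or abolish them. A normalized 1.5-fold change is a usable threshold, although it does not establish contact. To be cautious, restrain any folding with A and C only.

The deciding step is mapping with the carbodiimide CMCT. You need cellular RNA with CMCT, cellular RNA without it, and an unmodified transcript with it.

Combine 30 µg of total RNA in 20 µl, from cells given no DMS, with 80 µl of 7 M urea, 4 mM EDTA and 50 mM bicine near pH 9. Add 20 µl of 1 M CMCT and hold at 37 °C for 10 minutes. Precipitate, then incubate for four hours at 37 °C in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4. Adducts leave G and U but stay on pseudouridine. Now run primer extension. Stops at many Gs and Us suggest that stripping was incomplete.

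Call a probable pseudouridine when only the CMCT-treated cellular sample stops there. With no stop, think about local environment, and with a stop in either control, make no assignment. DMS can also miss modified sites, so a blank U is not necessarily ordinary.

Keep the U rows, label them as possible pseudouridines, and run those three reactions before reading structure into them.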